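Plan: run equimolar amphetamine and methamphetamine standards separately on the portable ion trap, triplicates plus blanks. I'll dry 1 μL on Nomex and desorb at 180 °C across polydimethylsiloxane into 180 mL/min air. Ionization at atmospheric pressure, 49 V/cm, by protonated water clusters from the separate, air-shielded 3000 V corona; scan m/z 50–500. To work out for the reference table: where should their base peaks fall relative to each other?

Amphetamine is C9H13N, with a nominal mass of 135, and methamphetamine is C10H15N, with a nominal mass of 149. Both are amines with proton affinities well above that of water, so protonated water clusters will transfer a proton to them readily, giving singly charged [M+H]+ ions.

Could the heat or the discharge break them up first? That would matter, because both can lose their amine to give m/z 119 and then m/z 91, which would erase the mass difference. However, brief desorption at 180 °C is mild for these compounds, which routinely survive hotter gas chromatograph inlets. The corona is separate and air-shielded, so the drug vapour meets reagent ions without passing through the discharge. Proton transfer from water clusters is gentle, and collisions at atmospheric pressure quickly remove the excess energy. A field of 49 V/cm at that pressure is only about 0.2 Td, far too weak to heat the ions appreciably. Some m/z 119 and 91 may appear, particularly from amphetamine during transfer into the trap, but under these conditions they should be secondary peaks.

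Both protonated molecules lie well within the m/z 50–500 scan, and running the standards separately removes any competition for charge. For the reference table, the expected base peaks are m/z 136 for amphetamine and m/z 150 for methamphetamine, with methamphetamine 14 units higher because of its extra CH2.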